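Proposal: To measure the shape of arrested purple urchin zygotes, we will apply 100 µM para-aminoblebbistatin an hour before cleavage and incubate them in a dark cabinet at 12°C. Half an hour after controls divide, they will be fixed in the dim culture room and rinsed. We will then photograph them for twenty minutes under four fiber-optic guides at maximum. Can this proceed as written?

Review: Strong illumination of a drug-maintained state gives me pause, because looking can undo what the drug has done. In living embryos, 5–7 minutes of this lighting can reverse the block without washout, probably by inactivating the nominally photostable inhibitor. That would inflate your measurements of constriction.

However, recovery requires a living cell that can contract. Yours stay dark or dimly lit until fixation, and meet the lamps only afterward. Whatever then happens to any remaining drug, they cannot resume cleavage. Proceed as written, and use as much light as the photographs need.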